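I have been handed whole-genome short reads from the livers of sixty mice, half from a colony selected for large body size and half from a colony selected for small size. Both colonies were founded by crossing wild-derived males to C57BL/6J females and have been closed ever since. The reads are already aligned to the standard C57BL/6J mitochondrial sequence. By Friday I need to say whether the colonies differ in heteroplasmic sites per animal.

The main job is to count mixed coding positions in the existing alignments under identical rules for both colonies.

Is there any reason to realign first? There would be if some mice belonged to a maternal lineage deeply divergent from the reference. Such animals can pick up false heteroplasmy despite deep coverage and strict filters, and I would then map each to a reference from its own lineage. But the wild ancestry here came through males. Mitochondria come from the mother, so both colonies carry the reference strain's molecule, give or take recent mutations. Matching by lineage would hand me the sequence already in use.

I will therefore keep these alignments and use deduplicated, properly paired primary reads with mapping quality above 30. Calls will need base quality of at least 20, depth of at least five and a minor allele fraction of at least 0.15. Then I will compare colonies with a rank test, reporting it with and without outliers. As always, an individual call could reflect contamination or a nuclear copy.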